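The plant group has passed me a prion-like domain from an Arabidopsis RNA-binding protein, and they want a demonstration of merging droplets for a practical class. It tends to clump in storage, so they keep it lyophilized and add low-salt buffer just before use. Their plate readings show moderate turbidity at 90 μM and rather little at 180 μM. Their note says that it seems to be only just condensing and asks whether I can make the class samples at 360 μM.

I should dilute the 180 μM sample before weighing out anything more. I will halve it with its own buffer and follow both images and turbidity for several minutes. If droplets grow and the well gets cloudier, it was already well above saturation.

The reason is that a sticky domain taken straight from powder can stall as minute droplets at high concentration. These scatter poorly and fail to merge, so the weak reading does not show that it is barely condensing. Going to 360 μM could leave the class staring at specks.

Then I will locate the lowest concentration with visible droplets and make fresh samples at two, four and eight times that value. I must match their final pH, since leftover purification acid increases with the powder and could itself shift the readings. At equal ages, I will compare sizes and count how many contacts end in fusion. The winner may not be the cloudiest well.

Support for this pattern is slim and comes from a different protein, so I will confirm the window with the class's own batch.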